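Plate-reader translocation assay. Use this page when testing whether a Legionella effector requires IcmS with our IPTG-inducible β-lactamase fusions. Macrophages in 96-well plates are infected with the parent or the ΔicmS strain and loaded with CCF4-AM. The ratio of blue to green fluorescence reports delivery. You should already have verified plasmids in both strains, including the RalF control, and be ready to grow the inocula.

1. Establish by immunoblot when the mutant starts losing DotL. This coupling protein is degraded as ΔicmS cells become stationary, weakening delivery even of adaptor-independent effectors, whatever the reporter. An equally old parent culture is unaffected, so phase matching cannot compensate.
2. Give early exponential cultures IPTG for approximately 2.5 hours, because growing cells already have a functional secretion system.
3. Infect with late exponential bacteria, ahead of any DotL loss, so that differences reflect adaptor requirements.
4. Compare the RalF wells. Weaker delivery from the mutant at equal expression suggests you harvested too late.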